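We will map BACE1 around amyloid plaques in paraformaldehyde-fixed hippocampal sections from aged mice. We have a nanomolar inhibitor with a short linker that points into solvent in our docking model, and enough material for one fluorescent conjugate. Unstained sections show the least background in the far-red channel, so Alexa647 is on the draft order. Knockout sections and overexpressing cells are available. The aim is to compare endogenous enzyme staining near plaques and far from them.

We will choose the dye for binding first, and order Alexa488 instead. A dye is about as large as the inhibitor and becomes part of the ligand, even on an exposed linker. The cyanine Alexa647 can leave a BACE1 probe roughly a hundredfold weaker than a sulfonated rhodamine would, and low background cannot rescue a probe that washes away. Evidence for this ranking is narrow, so three checks will precede mapping.

1. We will measure conjugate and parent IC50 together, with probe-only wells to reveal dye interference, and confirm binding by fluorescence correlation spectroscopy.
2. We will estimate occupancy as c/(c + Kd), where c is free probe concentration and IC50 is only a rough substitute for Kd.
3. We will stain fixed and unfixed cells with 100 to 300 nM probe for 15 minutes at room temperature, then titrate on sections. A weak probe can stain live overexpressing cells yet fail after fixation, so the sections decide.

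Plaque comparisons will proceed only if staining disappears in knockout tissue and after preincubation with about 2 µM unlabeled inhibitor.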